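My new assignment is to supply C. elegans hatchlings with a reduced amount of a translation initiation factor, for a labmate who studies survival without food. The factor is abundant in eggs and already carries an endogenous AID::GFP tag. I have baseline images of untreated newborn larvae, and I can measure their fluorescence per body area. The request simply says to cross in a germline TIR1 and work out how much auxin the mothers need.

A hatchling's fluorescence reflects what its mother loaded, plus what the embryo made, minus what was degraded. Removing protein in one part of the gonad therefore need not change what I measure at hatching.

That makes the driver my first choice, ahead of dose. For ribosomal RPS-26, *gld-1p* can fail even at 1 mM auxin, while *sun-1p*, active in germline and early embryo, gives a drop of around a tenth. That is thin evidence for my factor, so I will start with *sun-1p* and test *gld-1p* alongside it.

I will make tag and driver homozygous, give L4 mothers 250 µM IAA for 24 hours at 25°C, and let embryos hatch off auxin. Then I will divide background-subtracted GFP by area and normalize to each strain's untreated offspring. I will titrate only a driver that shifts this ratio, and drop one that does nothing at high doses.

My labmate should use the larvae promptly and recheck fluorescence, since levels may recover. I cannot promise that any loss is purely maternal.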